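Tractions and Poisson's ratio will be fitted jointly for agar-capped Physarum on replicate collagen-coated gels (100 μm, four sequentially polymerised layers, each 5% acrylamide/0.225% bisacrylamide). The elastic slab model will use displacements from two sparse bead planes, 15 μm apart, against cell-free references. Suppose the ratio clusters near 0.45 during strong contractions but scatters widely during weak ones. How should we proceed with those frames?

The ratio is inferred from small differences in deformation between the two bead planes. Tracking error stays roughly constant as contractions weaken, so those differences sink into the noise and the fit becomes poorly constrained, although the gel itself is unchanged.

Slip between layers could also disturb the fit, since the model assumes one continuous solid. However, fresh monomer soaks into the previous layer and polymerises through it, interlocking networks of identical composition, and cell stresses are unlikely to separate them. Slip would also be worst under the largest loads, making strong contractions inconsistent across cells and gels. Here those are the frames that agree, which points to limited signal in the weak ones.

We will therefore estimate the ratio for each gel from strong contractions, selected by displacement relative to the cell-free noise level, and report agreement across gels. The weak frames will be kept and refitted for tractions alone, with the ratio fixed at that gel's value of about 0.45.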